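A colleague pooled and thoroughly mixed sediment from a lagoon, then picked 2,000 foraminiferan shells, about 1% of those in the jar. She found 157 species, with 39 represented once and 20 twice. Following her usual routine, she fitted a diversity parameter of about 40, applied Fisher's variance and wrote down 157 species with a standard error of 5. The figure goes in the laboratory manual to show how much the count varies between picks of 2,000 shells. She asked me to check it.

A standard error near √(0.69α), where α is the logseries diversity parameter, deserves a second look. Fisher's variance for a species count levels off at α ln 2, so when it is attached to an extrapolated total, it ignores how little was sampled. Going from 1% to the whole, the real standard error is about three to five times larger even if the logseries holds, and it must be recomputed from the observed counts and the fraction sampled.

Her figure, however, describes picks of 2,000 shells, and she counted 2,000 shells. No unseen species enter it. Variation between such samples is what Fisher's formula describes, so I checked her work in the usual way.

1. Check the abundances. A logseries gives roughly twice as many singletons as doubletons, and 39 against 20 agrees. A chi-squared test on grouped abundance classes, using her full tally, would complete this check.

2. Solve s = α ln(1 + n/α). With s = 157 species and n = 2,000 shells, α is about 40.

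3. Evaluate the variance at the size actually counted:

   Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)².

   This is about 27.3 − 0.8, or 26.5.

4. Take the square root. The standard error is a little over 5, so about 95% of picks should fall within 10 species of the average count.

5. To compare two independent picks, multiply that margin by √2. Differences of up to about 14 species are unremarkable.

The calculation assumes that shells are drawn at random, which is reasonable for mixed sediment provided the picker does not favour large or striking ones. Removing 1% barely changes what remains in the jar.

Her standard error is right, and the entry can go into the manual as written.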